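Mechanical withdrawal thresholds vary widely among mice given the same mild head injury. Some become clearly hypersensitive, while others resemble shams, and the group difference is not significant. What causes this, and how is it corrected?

The likeliest cause is real variation in injury and susceptibility, compounded by noisy testing. Retest blind two days later: consistent rankings suggest biology, while reshuffling suggests measurement.

- Uneven impacts are reduced by fixing head position, anesthesia time and weight range. Check whether thresholds track righting times, and ink the tip to check placement. In repeated CHIMERA, hits over bregma can cause facial allodynia while hits a few millimeters forward may not, despite similar righting delays.
- Testing noise falls with three days of habituation, one blinded tester and two averaged baselines.
- Recovery rates differ, so test on days 1, 3, 7 and 14.

Analyze log thresholds with baseline as a covariate, and size the next study from your observed variance, often 12 to 16 per group. Keep nonresponders in, since selecting sensitive mice manufactures an effect. If the difference stays weak, use repeated impacts, or probe for latent sensitization with low-dose nitroglycerin (0.1 mg/kg intraperitoneally) in both groups.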